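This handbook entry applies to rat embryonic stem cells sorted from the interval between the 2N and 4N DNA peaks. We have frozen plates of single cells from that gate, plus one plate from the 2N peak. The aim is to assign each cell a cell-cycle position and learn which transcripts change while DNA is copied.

1. Keep cells that Seurat calls G1. That label only means both scores were negative, and it can cover most verified S-phase mouse embryonic stem cells. Rat behavior is uncertain, so check against DNA.
2. Sequence each cell's DNA and RNA, because staging needs an independent reference.
3. Call replicated bins against the 2N controls, excluding X, abnormal chromosomes and blacklisted regions. Calculate 100 × replicated bins / analyzed bins, keeping 10–90% because the extremes are ambiguous.
4. Select markers by fitting log expression against this percentage with generalized additive models, since borrowed markers transfer poorly.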